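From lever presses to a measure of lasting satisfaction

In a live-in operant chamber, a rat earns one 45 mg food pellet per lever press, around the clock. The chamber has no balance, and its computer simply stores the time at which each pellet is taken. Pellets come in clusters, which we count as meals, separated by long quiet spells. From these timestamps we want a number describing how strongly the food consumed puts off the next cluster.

Each pellet adds 0.045 g to gut contents x. Assume these drain as dx/dt = −k√x. Integrating shows that √x falls by k/2 per unit time, so from an empty start, each pellet gives

x_new = max(0, √x_old − k × gap/2)² + 0.045.

Choose k to predict held-out intervals. Meal-end fullness thus equals meal size m plus a residue r. If the wait averages a + b(m + r), dividing by m yields b + (a + br)/m, which swells for small meals. Therefore regress waits on meal-end x, within each lighting phase. The intercept a estimates baseline waiting, and b estimates delay per gram.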